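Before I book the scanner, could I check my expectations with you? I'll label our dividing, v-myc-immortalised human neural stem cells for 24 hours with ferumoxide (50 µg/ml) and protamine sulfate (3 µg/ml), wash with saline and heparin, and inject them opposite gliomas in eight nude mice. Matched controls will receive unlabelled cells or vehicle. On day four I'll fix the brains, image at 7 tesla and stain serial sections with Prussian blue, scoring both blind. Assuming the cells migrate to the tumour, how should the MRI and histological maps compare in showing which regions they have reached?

These cells divide, so I first wonder whether they will dilute their iron before you look. Even doubling daily, they would keep roughly a sixteenth of it after four days, and division usually slows in the brain. Ferumoxide–protamine typically loads several picograms or more per cell, so even then clusters should remain detectable. Export and breakdown of the particles are slow on this timescale. A few faint cells might be missed, but that shouldn't erase a populated region.

I'd therefore expect the two maps to agree well. Dark areas on MRI should match blue cells at the injection site, along the route across the corpus callosum, and around the tumour, especially its margin. Your unlabelled and vehicle groups will show how much background comes from bleeding.

The differences should be in fine detail. Iron blooms on MRI, making clusters look larger, while Prussian blue will pick up isolated cells that the scan misses. For showing which regions the cells have reached, day four is fine, so book the scanner.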